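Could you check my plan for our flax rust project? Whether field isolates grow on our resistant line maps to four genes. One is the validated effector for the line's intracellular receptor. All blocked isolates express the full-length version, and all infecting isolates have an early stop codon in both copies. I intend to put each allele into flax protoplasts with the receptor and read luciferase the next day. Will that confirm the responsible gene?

Genetic mapping picks out whatever varies, which can be a suppressor when infecting isolates still express an intact effector encoded elsewhere. Candidates then need testing for rescue of cells given receptor plus effector. Your validated effector lies within the interval, however, and its stop codon already separates the two groups. Your pairwise plan is right, and you can leave out rescue wells.

Clone the full-length and truncated effector alleles without signal peptides, together with any neighbouring alleles that differ in protein or expression. Choose a receptor dose that leaves flax cells healthy. In each preparation, run receptor alone, receptor with each allele, and matching wells lacking receptor, equalising DNA with a neutral plasmid.

Express each paired reading as a fraction of the receptor-only reading, and repeat on independent preparations. Recognition is confirmed if the full-length effector lowers luciferase only when the receptor is present, while the truncated version does not. Then check the tested alleles against your infection scores, listing any additional variants as untested.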